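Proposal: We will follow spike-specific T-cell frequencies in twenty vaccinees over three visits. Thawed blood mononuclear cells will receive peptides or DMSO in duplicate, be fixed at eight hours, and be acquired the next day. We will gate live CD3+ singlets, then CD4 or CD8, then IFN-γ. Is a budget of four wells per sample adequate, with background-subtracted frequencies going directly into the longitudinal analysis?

Review: The budget holds only if the one marker being counted belongs to the intended cells. Markers applied beyond their validated conditions can collect other populations, and replication does nothing to remove that excess.

In this assay, the risk comes from responders' IFN-γ switching on MAIT, γδ and NK cells. By 24 hours these can supply most positive events, despite DMSO subtraction or CD69 gating, and must be excluded by lineage. That secondary response takes time, however. These cultures end at eight hours, when spike-induced IFN-γ comes from conventional T cells, and fixed cells cannot respond further while awaiting acquisition.

The ordinary gates are therefore appropriate. Budget the proposed 240 wells, average each pair of duplicates, subtract the matched DMSO value, and analyse the changes within donors.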